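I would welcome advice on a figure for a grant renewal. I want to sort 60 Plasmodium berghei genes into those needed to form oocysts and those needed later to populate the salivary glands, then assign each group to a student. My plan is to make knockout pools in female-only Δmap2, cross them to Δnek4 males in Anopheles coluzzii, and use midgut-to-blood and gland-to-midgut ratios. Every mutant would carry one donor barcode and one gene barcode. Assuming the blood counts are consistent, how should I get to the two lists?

Each of your mutants carries one donor barcode for every gene barcode, so the donor should account for 50% of reads throughout. In the cross and mosquito you propose, Δmap2 holds that level in mouse blood but falls below it, with wide variation, in both oocysts and gland sporozoites. Both of your ratios depend on those samples. How far this affects any one gene's score remains uncertain, but consistent blood counts cannot justify basing two student projects on them.

1. Make the pools in Δhap2. This is the most important change, and it gives a screen that picks up known transmission defects missed by pools in wild-type parasites.

2. Split the genes into two pools of about 30. Start each mutant at 1% or more and keep mouse passages few.

3. Pilot one pool. Mix its blood 2:1 with Δnek4 blood, both at the same 6–8% parasitemia, and infect mice. When they reach 3–4%, feed four replicates of 30–50 mosquitoes.

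4. Sequence blood taken under drug selection 5–8 days after transfection, and blood at the feed for your baseline. Take midguts 12 days and glands 21 days after feeding.

5. In each sample, divide donor barcode reads by all barcode reads. Also count oocysts in several midguts, because this fraction is blind to losses affecting both barcodes alike.

6. Continue if oocysts are plentiful and the fraction stays near half. If they are plentiful but it is low or erratic, change donor and retest. If they are scarce, improve the infection and repeat the PCR, then replace the clone or donor if necessary.

7. Once the pilot passes, run both pools and calculate your two ratios from each gene's fraction of gene barcode reads.

Label unchanged genes "no defect detected", because the male's intact copy can mask a requirement after fertilization. Give one student the genes consistently depleted by the midgut stage, and the other those depleted only in glands.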